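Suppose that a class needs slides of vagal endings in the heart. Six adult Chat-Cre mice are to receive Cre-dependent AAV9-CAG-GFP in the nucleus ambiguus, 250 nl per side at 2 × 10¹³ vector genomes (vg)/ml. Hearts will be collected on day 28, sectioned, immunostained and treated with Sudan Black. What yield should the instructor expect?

Cardiac autofluorescence comes to mind first, but the Sudan Black deals with that. The weak point is a dose chosen for brightness at a distant target and deposited in tissue that sustains life. Such a plan succeeds only if the injection site tolerates it for the entire wait, which waking well from surgery cannot guarantee.

Here the heart supplies the picture, while the medulla bears 5 × 10⁹ vg per side for a month. Six good recoveries may therefore yield fewer than six specimens.

AAV in the ventrolateral medulla can cause abrupt toxicity two to three weeks after injection. This is a practical observation with no known cause or rate, so the shortfall cannot be calculated. The reported alternative, which still labels axons in cardiac ganglia, is to dilute tenfold to 2 × 10¹² vg/ml and place 50 nl at each of three sites, 300 µm apart, along the right nucleus. The instructor should pilot this dose to day 28, with daily health checks and preset humane endpoints, before injecting the rest.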